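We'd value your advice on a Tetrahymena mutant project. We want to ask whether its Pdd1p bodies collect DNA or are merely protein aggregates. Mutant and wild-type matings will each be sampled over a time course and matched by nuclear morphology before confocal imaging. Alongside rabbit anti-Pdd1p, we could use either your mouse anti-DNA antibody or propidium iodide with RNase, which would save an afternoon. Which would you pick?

A developmental delay is the first thing most people would fear in a mutant, but your stage matching covers it.

Your test depends on telling a full structure from an empty one by its staining. That requires a label known to show the full one as full. Otherwise both may look blank, and a negative result says nothing.

Your full structures are the wild-type bodies, and even they look depleted with DAPI. They stain intensely with anti-DNA antibody, so they probably concentrate DNA. Propidium iodide binds differently from DAPI, but no one has established why DAPI falls short, so it may do the same. You could then dismiss DNA-laden bodies as aggregates, or miss a real difference between strains.

Take the antibody, confirming that it recognizes double-stranded DNA regardless of sequence. Optimize dilution and permeabilization on wild-type cells at 12–14 hours, with DNase and omission controls. Then outline bodies by Pdd1p and compare background-subtracted body-to-nucleoplasm ratios, expecting wild type to exceed 1. A low mutant value could also reflect poor antibody access, so before calling those bodies empty, run FISH for a repeated eliminated element in both strains.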